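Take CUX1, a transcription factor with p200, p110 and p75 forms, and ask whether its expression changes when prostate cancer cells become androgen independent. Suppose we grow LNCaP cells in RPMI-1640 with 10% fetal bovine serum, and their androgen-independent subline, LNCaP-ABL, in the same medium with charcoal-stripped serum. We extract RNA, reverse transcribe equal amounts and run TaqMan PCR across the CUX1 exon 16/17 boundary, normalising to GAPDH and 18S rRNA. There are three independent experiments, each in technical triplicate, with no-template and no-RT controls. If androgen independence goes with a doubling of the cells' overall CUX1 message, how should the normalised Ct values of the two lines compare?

The measurement depends first on which messages the primers and probe recognise. An exon 16/17 assay detects the full-length transcript, which accounts for both p200 and p110, because p110 is made by proteolysis. It misses the shorter message attributed to p75, which starts in intron 20. For that omission to conceal a doubling, the short message would have to rise by about as much as the entire original CUX1 pool. Nothing given suggests that a normally minor species does so here, and a general rise in CUX1 transcription would be detected.

Charcoal also does more than remove androgens, since it depletes other steroids, thyroid hormone and some growth factors. This could contribute to a CUX1 difference, so attributing the change to androgen independence itself would need a comparison in matched serum. It would not, however, stop the assay from reporting a doubling that is present.

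The same medium difference could alter GAPDH through its effects on metabolism. Cancelling the signal would require the reference to double as well. A smaller drift is more likely, and with equal RNA inputs it would show up as a shift of GAPDH against 18S. The junction-spanning assay and the controls already address genomic DNA and contamination.

The normalised Ct (CUX1 minus reference) should therefore be about one cycle lower in LNCaP-ABL than in LNCaP, assuming near-complete amplification efficiency. That gives a ΔΔCt of about −1 and a relative expression of about 2 with either reference, without showing which protein form has increased.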